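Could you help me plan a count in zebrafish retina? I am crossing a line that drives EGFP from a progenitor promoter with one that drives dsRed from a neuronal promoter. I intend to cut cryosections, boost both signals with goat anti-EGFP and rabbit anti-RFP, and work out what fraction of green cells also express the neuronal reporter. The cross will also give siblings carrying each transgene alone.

Stain sections from EGFP-only siblings with your entire antibody set first, and image them exactly as you will the double transgenics. In mouse cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells look double-positive while dsRed cells remain just red. Your sections may or may not behave that way, but false red would inflate your fraction. Include dsRed-only siblings to confirm detection. If the EGFP-only retina turns red, change the combination and repeat both controls. Count the overlap once that retina stays free of red and the dsRed-only retina stains cleanly.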